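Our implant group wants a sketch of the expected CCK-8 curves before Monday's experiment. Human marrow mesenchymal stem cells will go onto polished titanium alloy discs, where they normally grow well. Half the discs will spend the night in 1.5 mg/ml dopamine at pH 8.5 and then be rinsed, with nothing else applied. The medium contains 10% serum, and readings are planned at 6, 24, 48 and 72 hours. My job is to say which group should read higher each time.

A hasty sketch would put polydopamine on top throughout, and would probably get the later points backwards. These discs already support growth. The coating strengthens attachment, but touching it slows division, and the growth disadvantage compounds.

I will therefore draw two rising curves that cross. Coated discs lead at 6 hours, lose that lead after roughly 12 hours, and drop below bare metal over 24–72 hours. The shortfall should represent fewer cells with about the same activity each. Serum will not rescue it as grafted collagen might, and the harmlessness of free polydopamine does not predict behavior on the film.

Published findings are mixed, so I will label the sketch provisional and size the gap in a pilot. Using sparse seeding, I will subtract matching cell-free disc blanks and divide coated by bare signal at each time. Parallel discs will give cell numbers from DNA. If signal per cell matches while EdU incorporation falls, I can report slower proliferation. A low reading alone would not justify calling the discs toxic.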